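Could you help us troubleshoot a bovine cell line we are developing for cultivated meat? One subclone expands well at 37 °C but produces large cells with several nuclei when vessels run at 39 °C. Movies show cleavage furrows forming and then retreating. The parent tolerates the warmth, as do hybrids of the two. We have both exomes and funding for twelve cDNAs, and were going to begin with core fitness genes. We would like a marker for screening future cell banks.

I would choose by the furrow defect instead. Your subclone could entirely lack a protein that division requires only above 37 °C. Core fitness lists are generally compiled at 37 °C, where that gene would look unimportant.

First, collect the subclone's own homozygous or hemizygous variants. Make sure your pipeline passes early stops, frameshifts and canonical splice changes as well as missense changes and in-frame indels. Healthy growth in cooler vessels does not rule out a null.

Next, pick out genes involved in the contractile ring, cortical actin, the midbody and nearby mitotic steps. Do not subtract points for dispensability or paralogs. Spend your twelve constructs on the closest matches, including both badly damaged genes of any fitness class and essential genes with conserved substitutions, since a heat-labile protein remains plausible.

Then look for restored growth and division at 39 °C with normal cDNA, using the mutant version as a negative control, and blot cells grown at 37 °C for the protein.

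Support for this mechanism is limited and may not carry over to cattle. Before adopting a marker, delete the gene in parental cells kept cool, and check whether warming reproduces the defect and adding the gene back corrects it.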